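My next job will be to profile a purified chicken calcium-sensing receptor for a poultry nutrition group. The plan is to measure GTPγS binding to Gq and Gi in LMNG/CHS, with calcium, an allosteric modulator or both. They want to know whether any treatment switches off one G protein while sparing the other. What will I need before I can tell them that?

I'll need lipids, because a flat trace could depend on the detergent, however often I replicate it. Truncated human mGlu5 sets the precedent. In LMNG/CHS, VU0424465 drives both Gs and Gq, but with glutamate added only Gq responds. Bicelles bring Gs back under that same pair.

Whether this carries over to my chicken receptor is unproven, so 12% bicelles of DMPC:CHAPSO at 2.8:1 are my first thing to try. If a response drops out, I'll split one prep between detergent and bicelles and redo every treatment with both G proteins before calling anything selective.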